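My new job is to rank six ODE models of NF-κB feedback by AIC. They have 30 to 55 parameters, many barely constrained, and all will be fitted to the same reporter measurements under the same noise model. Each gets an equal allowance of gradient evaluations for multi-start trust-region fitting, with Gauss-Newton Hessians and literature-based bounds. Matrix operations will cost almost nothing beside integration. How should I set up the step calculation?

The obvious worry is whether the likelihoods are comparable, but shared data and a shared noise model take care of that.

I'm more interested in the fact that every move will be chosen from a slightly wrong map of the objective. Cheap algebra tempts me to search that map exhaustively. Yet the more completely a method obeys a map, the more of its defects it can inherit.

Gauss-Newton draws my map, and a full subproblem solver would be its most obedient reader. If that uses up the allowance on middling steps, some candidates may never reach their best likelihood. Their AIC would come out too high, and I might discard the right feedback scheme.

With Hessians like these, exact steps can buy fewer successful starts per gradient evaluation than two-dimensional ones. Curvature error is only the likely explanation, and not every lab sees the disadvantage. I'll default to the plane: obtain the scaled Newton direction by SVD-based least squares, orthonormalize it with the scaled gradient, and minimize the quadratic over those two directions within the radius.

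Before ranking anything, I'll try both solvers on each candidate from one list of starts. A success will mean finishing within two negative log-likelihood units of that candidate's best pooled fit. I'll examine total successes as well as successes per gradient evaluation, and adopt exact steps only where they win convincingly.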